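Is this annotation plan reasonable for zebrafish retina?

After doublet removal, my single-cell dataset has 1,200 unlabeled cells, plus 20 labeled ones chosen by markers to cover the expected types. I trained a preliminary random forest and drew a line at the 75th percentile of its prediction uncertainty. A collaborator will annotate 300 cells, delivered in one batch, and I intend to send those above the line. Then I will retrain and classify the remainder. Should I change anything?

Your plan is reasonable. The 75th percentile causes trouble when people pick a narrow band around it, leaving the most uncertain cells unlabeled round after round. That can give a poorer classifier than random selection. In your case, a quarter of 1,200 is 300, so every cell above the line gets annotated. You are already choosing the 300 most uncertain cells.

You can carry it out as follows.

1. Keep the doublet-filtered data and your 20 starting labels. Use about 20 principal components as the forest's inputs.
2. Obtain class probabilities for all 1,200 unlabeled cells. Score each with H = −Σ p log₂ p, counting a zero probability as contributing zero.
3. Sort by descending score and export the first 300, breaking any ties at the boundary randomly.
4. Ask your collaborator to flag apparent artifacts individually while annotating. Leave those out of training, but retain real cells that were merely difficult to identify.
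5. Count the returned labels by type. If an expected population is scarce or missing, search for its markers among the other cells. The forest could be confidently assigning it to a similar type.
6. Retrain on the starting cells and the accepted new labels together, then predict the remaining 900.

Small batches with retraining would let the ranking adapt as labels arrive, but with a single handoff, ranking once is the practical choice. How much it gains over random selection is uncertain. If you have an annotated retina reference, you can simulate both choices with the same budget over about ten train-test splits and compare balanced accuracy on the held-out cells.

Avoid reporting the preliminary model's agreement with your collaborator as overall accuracy, since these cells were deliberately chosen to be hard. Go ahead and send the batch.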